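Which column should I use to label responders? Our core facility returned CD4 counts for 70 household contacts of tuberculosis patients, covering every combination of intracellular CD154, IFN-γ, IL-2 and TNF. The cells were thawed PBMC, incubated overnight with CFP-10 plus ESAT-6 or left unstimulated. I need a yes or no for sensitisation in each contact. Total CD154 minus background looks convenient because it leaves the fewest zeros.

Add together all the combinations containing IFN-γ, IL-2 or TNF, and make your calls from that sum. These cytokines generally track conversion on an interferon-gamma release assay (IGRA). CD154 may leave few zeros simply because its high background fluctuates between wells and stimulation adds non-specific activation, so it can label far too many contacts as sensitised.

Next, feed the summed counts and CD4 totals for both wells into MIMOSA, a Bayesian mixture model. One-sided Fisher's exact tests followed by Benjamini–Hochberg will also serve. Enter "yes" only where the false discovery rate is at most 0.01 and stimulation at least triples the frequency. With 0.03% background, for instance, a contact needs 0.09% or more as well as significance. A "no" can still conceal a weak response.

Keep CD154-only cells in their own column, as heavily exposed contacts may have real responses without IFN-γ. The case against the marker is not settled, and labs report differing results. Check yours by running IGRA-negative and IGRA-positive people from the same community identically and seeing which column tells them apart.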